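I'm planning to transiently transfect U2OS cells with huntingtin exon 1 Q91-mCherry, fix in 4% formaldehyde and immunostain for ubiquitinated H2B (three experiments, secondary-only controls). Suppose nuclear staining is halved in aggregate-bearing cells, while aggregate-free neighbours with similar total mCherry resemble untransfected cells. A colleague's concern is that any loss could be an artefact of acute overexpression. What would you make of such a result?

I'd take it as a real loss of nuclear ubiquitinated H2B staining associated with aggregate formation, and I don't think acute overexpression explains it.

My worry was that transient transfection floods cells with protein, which might strain the ubiquitin supply whether or not anything aggregates. If that were the cause, though, staining should fall with expression level, and equally bright cells should be similarly depleted. Your aggregate-free neighbours test exactly that. They have met the same transfection reagent, made a similar amount of the same protein over the same period, and been fixed and stained on the same coverslip. Yet they look like untransfected cells, so that load of protein isn't enough by itself to lower the signal, let alone halve it.

High expression certainly helps aggregates form within a short experiment, but that is how the model works, and it leaves the comparison intact. The secondary-only controls give you the background, and agreement over three experiments would make an odd transfection unlikely. The direction also makes sense, because ubiquitin on H2B turns over quickly and is sensitive to extra demand elsewhere in the cell.

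I'd go ahead as planned and report that, at comparable Q91-mCherry expression, U2OS cells with aggregates have about half the nuclear ubiquitinated H2B signal of those without.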